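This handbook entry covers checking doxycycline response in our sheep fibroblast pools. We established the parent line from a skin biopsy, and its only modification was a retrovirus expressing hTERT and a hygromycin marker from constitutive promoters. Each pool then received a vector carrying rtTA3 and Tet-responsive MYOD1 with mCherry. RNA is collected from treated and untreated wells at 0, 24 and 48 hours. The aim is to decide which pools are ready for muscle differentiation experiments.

1. Read the host's history before setting expectations. A line that already makes tTA, for example through Tet-Off immortalization, can drive this vector without doxycycline. Our parent line received only constitutive hTERT and a marker, so it has no source of tTA. Ordinary Tet-On expectations apply, and no tTA testing is needed.

2. Calculate ΔCt for each well by subtracting reference Ct from transgene Ct. This corrects for differences in RNA input.

3. Calculate induction at each time as 2^(untreated ΔCt − treated ΔCt). Expect a low baseline and a rise of roughly 10-100-fold after treatment, because rtTA3 needs the drug to bind efficiently.

4. Look at baseline ΔCt and mCherry alongside the ratio, since a ratio alone says nothing about abundance. Untreated wells should be dim. If treated wells also contain little transcript, check vector delivery and the doxycycline stock.

5. Release pools whose untreated expression is a small fraction of their treated expression. Their untreated wells can serve as the uninduced controls for differentiation.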